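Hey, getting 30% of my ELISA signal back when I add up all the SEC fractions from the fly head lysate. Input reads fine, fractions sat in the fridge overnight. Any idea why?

My best bet is that the protein stuck to the tubes overnight. SEC dilutes it and separates it from the lysate proteins that protect it in the input.

In order of likelihood, I'd consider:

1. It adsorbed during storage. Collect into low-bind tubes containing concentrated BSA and Tween 20, to give about 0.1% and 0.05% respectively, and assay the same day. Add protease inhibitors too, since any from the lysis buffer separate from your protein on the column.

2. The fractions are under-reading. Signal spread over many wells can fall below the quantifiable range, and a buffer change can alter the response. Make standards in matching buffer, dilute fractions less, and check that you're summing concentration times volume against the amount actually injected.

3. It was lost before or on the column. Aggregates get removed by spins, filters and the inlet frit, while sticky proteins bind the resin. Measure input after clarification, include at least 150 mM salt, and add mild detergent if your complexes tolerate it.

4. The epitope became hidden. If the lysate contained detergent and the running buffer didn't, the protein may have aggregated. Match the buffers where you can.

To tell these apart, dilute some clarified input into running buffer to match the fractions. Assay it fresh and after a night in your usual tubes, with and without BSA and Tween. Loss overnight that the additives prevent means adsorption, while an immediate drop points to the assay or buffer. If everything reads correctly, suspect the column. On the next run, also assay a pool of equal volumes from every fraction, from before the void to past the salt peak, as a check on your sum.

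If recovery stays low, compare input and pool by western blot, which separates missing protein from hidden epitopes. Around 70 to 80% is respectable, but at 30% I wouldn't trust the profile yet, because losses may favour one size.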